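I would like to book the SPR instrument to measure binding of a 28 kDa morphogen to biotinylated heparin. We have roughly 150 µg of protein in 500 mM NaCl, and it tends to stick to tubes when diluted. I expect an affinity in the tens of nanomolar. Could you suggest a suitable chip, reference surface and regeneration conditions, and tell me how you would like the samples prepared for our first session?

I'd use a streptavidin chip with a low density of heparin, a biotin-blocked reference channel and 2 M NaCl for regeneration. Your 150 µg is about 5 nmol, which is plenty.

1. Bring about 10 µg of heparin, ideally biotinylated at the reducing end and free of excess biotin. We'll capture roughly 20 to 50 RU to limit rebinding.
2. For running buffer, use filtered 10 mM HEPES pH 7.4, 150 mM NaCl and 0.05% Tween 20.
3. Keep the protein concentrated in 500 mM NaCl, and bring about 30 µg, its measured concentration, some storage buffer and low-binding tubes. Spin it for 10 minutes, then dilute just before injection, matching the final salt to the running buffer.
4. We'll scout first, then run a threefold series from about 1 to 300 nM with blanks, at 30 to 50 µL/min, allowing 3 minutes for association and 5 to 10 for dissociation.
5. Regenerate for 30 to 60 seconds. If protein remains, we'll try a short pulse of 1 M NaCl with 10 mM NaOH.

If it still sticks to tubes or the reference, add 0.1 to 0.5 mg/mL BSA, then try 250 mM NaCl, which will weaken binding. Bring unlabeled heparin too, since competition confirms specificity and provides a fallback if the kinetics are complex. Half a day should cover the first session.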